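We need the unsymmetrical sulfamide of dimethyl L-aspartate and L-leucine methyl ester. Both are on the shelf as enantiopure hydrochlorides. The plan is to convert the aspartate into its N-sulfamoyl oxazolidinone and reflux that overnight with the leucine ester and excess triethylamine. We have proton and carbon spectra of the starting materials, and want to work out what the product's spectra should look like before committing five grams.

Counting one line per carbon assumes that both stereocentres survive. Each, however, carries a hydrogen beside an ester. Hot base can remove it, giving a planar enolate that is reprotonated from either face.

Suppose fractions p of the aspartate centres and q of the leucine centres end up inverted, independently. The product is then (1−p)(1−q) L,L and pq D,D, which are mirror images and share one spectrum. The remainder, D,L and L,D, gives a second spectrum, with the fraction

d = p(1−q) + q(1−p).

For p = q = 0.1, d is 0.18, and full racemization gives 0.5. So plan for paired α, β and carbonyl lines, possibly of similar height, with some coinciding. Both diastereomers have the same mass and survive acid washing.

Keeping p and q small means keeping heat and base in separate steps, so change the route:

1. Heat the aspartate salt, about 2 M in acetonitrile, with 3.3 equivalents of sulfuryl chloride and no base for 24 hours, between 60 °C and reflux. Trap the acidic gases.
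2. Evaporate, stir with ether for an hour, filter and concentrate to obtain the crude sulfamoyl chloride.
3. Dissolve it at about 0.14 M in dichloromethane with 1.1 equivalents of the leucine salt. Cool in ice and add triethylamine last, starting with 1.3 equivalents. Full neutralization takes 1.1 + 1 = 2.1, so add more, cold, if conversion stalls.
4. Stir for 30 minutes at room temperature, wash with 1 M hydrochloric acid and brine, and chromatograph.

The mechanism is probable but untested, and the evidence is thin, so measure d in both crude and purified product from resolved methoxy signals or by HPLC. Confirm resolution by spiking with product made from the D-leucine ester. Because d does not count D,D, enantiomeric purity needs chiral HPLC.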